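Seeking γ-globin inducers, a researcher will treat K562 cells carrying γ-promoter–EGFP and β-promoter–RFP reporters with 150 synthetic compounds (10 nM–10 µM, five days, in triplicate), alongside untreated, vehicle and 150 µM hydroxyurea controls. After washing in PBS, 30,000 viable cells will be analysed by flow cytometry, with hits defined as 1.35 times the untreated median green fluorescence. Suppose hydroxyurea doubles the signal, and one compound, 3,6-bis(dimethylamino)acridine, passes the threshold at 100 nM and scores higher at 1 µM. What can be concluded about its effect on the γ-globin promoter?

Nothing can yet be concluded about the promoter, and the hit is probably a fluorescence artefact. The compound is acridine orange, a cell-permeant nucleic acid stain.

When bound to double-stranded DNA, it is excited by the 488 nm laser and emits near 525 nm, directly in the EGFP channel. For this to matter, enough must remain in viable cells to add just 35% to their baseline signal. That is very plausible at 100 nM to 1 µM, because the dye binds nucleic acids and accumulates in acidic vesicles, and a PBS wash will not clear it. Staining would also increase with dose. Hydroxyurea shows that the reporter responds, but none of the controls measures compound fluorescence. RFP is no safeguard either, since acridine orange also emits red when concentrated in lysosomes or bound to RNA.

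The researcher should treat reporter-free K562 cells identically and see how much of the green increase appears there. Any real induction hidden beneath the staining would need to be established by γ-globin RT-qPCR on purified RNA, or by measuring fetal hemoglobin by HPLC.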